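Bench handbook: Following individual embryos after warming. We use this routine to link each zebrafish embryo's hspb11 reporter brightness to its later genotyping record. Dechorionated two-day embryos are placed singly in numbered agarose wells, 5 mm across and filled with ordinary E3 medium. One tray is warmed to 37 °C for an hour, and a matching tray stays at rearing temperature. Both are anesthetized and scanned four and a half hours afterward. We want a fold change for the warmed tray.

Use the standard calculation for these trays. Holding embryos in place causes trouble when it is done with tricaine during warming, because the reporter apparently depends on the extra contractions that heat provokes. Here, position is kept by roomy wells of ordinary E3, so the embryos can contract throughout the hour.

1. **Match each scan to its well number.** This preserves the link to the genotyping record.
2. **Draw an equivalent trunk region on each side view.** Differences in angle or area would otherwise add noise.
3. **Subtract the signal from a nearby empty area.** Agarose and medium contribute some light of their own.
4. **Compute fold change as the warmed tray's mean over the matching tray's mean.** Both trays were anesthetized only for scanning, so the comparison needs no correction or additional groups.
5. **Plot the individual values and accept the ratio as measured.** The scatter shows whether any increase exceeds normal variation. If the increase is small, record it as small, since nothing in this setup suppressed muscle activity.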